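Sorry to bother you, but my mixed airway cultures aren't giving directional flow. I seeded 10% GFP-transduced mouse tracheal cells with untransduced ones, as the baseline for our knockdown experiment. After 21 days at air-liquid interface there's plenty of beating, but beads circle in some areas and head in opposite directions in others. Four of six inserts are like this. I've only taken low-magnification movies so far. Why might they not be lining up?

Most likely this is ordinary behaviour for the culture. Airway cells align with their neighbours, but an insert lacks the trachea's overall directional cue, so swirls and opposing patches are common. Day 21 may also be early, as alignment improves with maturation. Less likely are accumulated mucus or patchy ciliation diverting the beads. I doubt 10% GFP cells are responsible, though untransduced inserts would check that.

First, wash apically with warm PBS for ten minutes and refilm with beads in a minimal volume, away from the rim. If flow straightens, it was mucus. Otherwise, fix one swirling insert and one good one, and stain for Vangl1 or Frizzled6, a junction marker and acetylated tubulin. Crescents that agree locally but differ between patches mean polarity is working. Weak crescents or sparse cilia suggest immaturity, so take the rest to days 28 to 35, washing twice weekly. If ciliation stays patchy, seed more densely with minimally expanded cells next time.

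You probably don't need uniform flow for the knockdown. Score each GFP cell and its immediate neighbours against the local axis of nearby untransduced cells, with inserts as replicates, and use a non-targeting construct as the control. If you do need one shared axis, try grooved substrates or applied flow during ciliogenesis.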